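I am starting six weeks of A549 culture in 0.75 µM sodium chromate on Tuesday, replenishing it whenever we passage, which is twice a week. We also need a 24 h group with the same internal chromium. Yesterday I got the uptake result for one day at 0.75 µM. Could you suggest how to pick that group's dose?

Chromium in passaged A549 cells can plateau at around a third of its first-day concentration, despite replenishment and slower growth. Scaling yesterday's result upward could therefore overshoot badly.

Measure the long exposure weekly for two weeks first. Once it is steady, multiply 0.75 µM by the chronic-to-acute ratio, using background-subtracted chromium per cell volume. You may need only 0.25 µM. Support for that figure is limited, so test doses on either side at matching cell density, interpolate, and confirm in spare flasks at the final harvest.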